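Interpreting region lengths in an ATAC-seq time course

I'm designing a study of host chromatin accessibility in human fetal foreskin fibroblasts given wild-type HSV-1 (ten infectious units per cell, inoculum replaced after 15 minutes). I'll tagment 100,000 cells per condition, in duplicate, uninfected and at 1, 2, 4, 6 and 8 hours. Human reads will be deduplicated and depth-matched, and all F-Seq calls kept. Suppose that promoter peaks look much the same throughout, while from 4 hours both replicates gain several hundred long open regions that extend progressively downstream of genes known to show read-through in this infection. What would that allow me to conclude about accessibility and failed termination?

Tn5 inserts where DNA is exposed, so dying cells could contribute extra reads. However, their disrupted chromatin would raise background across the genome and weaken promoter peaks at matched depth. It would not select the downstream sides of read-through genes and extend along them over time in both replicates. With stable promoter peaks, and sampling well before most lysis, cell death is not a credible explanation.

You could conclude that infection induces local, progressively extending chromatin accessibility downstream of genes with failed termination, detectable from 4 hours. This fits polymerase disturbing nucleosomes as it reads through, and establishes an association, although showing that read-through causes the opening would require perturbing it.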